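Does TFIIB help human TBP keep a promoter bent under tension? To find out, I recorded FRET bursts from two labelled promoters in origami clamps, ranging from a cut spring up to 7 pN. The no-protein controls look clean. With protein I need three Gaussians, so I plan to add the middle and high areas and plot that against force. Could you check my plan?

Hold off on adding them. Middle density can be background that appears only when protein and origami are combined, and counting it inflates bending most where bending is rare, mimicking resistance to force. First run both labelled promoters without origami, with TBP and with TBP plus TFIIB, under otherwise identical conditions. If the density is missing there but steady across your protein-containing clamps, fix its Gaussian's area and plot high/(high + low). If the duplexes show it, or it follows force or TFIIB, it needs investigation and a free area.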